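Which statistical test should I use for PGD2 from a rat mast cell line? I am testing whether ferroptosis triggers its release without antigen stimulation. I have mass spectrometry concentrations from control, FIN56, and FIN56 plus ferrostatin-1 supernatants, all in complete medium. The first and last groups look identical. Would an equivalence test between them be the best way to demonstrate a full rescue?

Even perfect equivalence would not settle it, because the right reference for co-treatment is ferrostatin-1 alone. The drug can turn down everyday prostaglandin production, and that drop could cancel out a FIN56 response that is still fully present. Whether it does so in mast cells needs checking directly.

Set up a two-by-two experiment, with and without each compound, and count live and dead cells. Then fit:

`log(PGD2) ~ FIN56 * ferrostatin`

The interaction tells you whether FIN56's fold effect changes when the inhibitor is present. A clear fall to roughly one supports rescue beyond basal suppression. A similar fold effect in both backgrounds cannot establish dependence. Should the inhibitor leave resting PGD2 unchanged, your original comparison becomes reasonable. Show absolute values and interval estimates, and distrust any ratio whose denominator is below the quantification limit.

On the same plate, incubate complete medium in empty wells. FIN56 cultures must exceed these as well as the control cultures before you claim release, since healthy cells deplete the medium's own oxylipins and dead ones leave them behind.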